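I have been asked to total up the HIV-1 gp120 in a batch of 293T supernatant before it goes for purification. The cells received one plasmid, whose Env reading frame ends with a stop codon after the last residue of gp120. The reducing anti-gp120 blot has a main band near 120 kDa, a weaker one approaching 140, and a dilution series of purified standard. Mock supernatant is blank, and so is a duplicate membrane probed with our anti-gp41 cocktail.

I will count both bands as gp120, since the plasmid encodes no gp41 and these cells cannot make gp160. With full-length Env, I would suspect precursor at 140 kDa even after a negative cocktail blot, because those antibodies can miss it, and I would test with an antibody to gp41's membrane-proximal region. Here there is no precursor to miss, and differing glycosylation is the sensible reading. I will sum the background-subtracted bands from an unsaturated exposure, read the total against the standards, and send the batch on.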